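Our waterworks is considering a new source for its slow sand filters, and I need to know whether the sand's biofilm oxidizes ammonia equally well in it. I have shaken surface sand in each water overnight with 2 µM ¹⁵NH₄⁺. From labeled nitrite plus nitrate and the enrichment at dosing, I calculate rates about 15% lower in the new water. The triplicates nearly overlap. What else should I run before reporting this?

Find out whether the ammonium stayed equally labeled in the two waters. Biofilm breaks down organic nitrogen into unlabeled ammonium, which readily dilutes so small a spike. Your calculation returns approximately the true rate × (average enrichment / enrichment at dosing). Water that encourages recycling can therefore look 15% worse without slowing oxidation, and all three replicates would be equally misled.

Repeat the assay with about four sampling times, starting at zero. At each, measure ammonium's concentration and ¹⁵N fraction along with the labeled product. Divide each flask's product slope by its time-averaged fraction. This is the essential change. Because ammonium may be subsaturating, also compare the rates divided by ammonium concentration.

If ammonium isotope analysis is unavailable, run companion flasks with ¹⁵NO₂⁻ and unlabeled ammonium, matching both nutrients across all flasks. Taking f as nitrite's mean ¹⁵N fraction during Δt, compute nitrite oxidation as N = Δ[¹⁵NO₃⁻]/(f × Δt) and ammonia oxidation as Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N. Make sure nitrate accounts for the label lost from nitrite.

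Report poorer performance only if either approach confirms it.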